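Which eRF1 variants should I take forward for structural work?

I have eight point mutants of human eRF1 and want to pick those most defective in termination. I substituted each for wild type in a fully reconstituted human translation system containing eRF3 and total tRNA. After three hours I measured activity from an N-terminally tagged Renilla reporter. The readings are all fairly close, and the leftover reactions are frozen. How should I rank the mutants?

Blot those leftovers before ranking anything. In a long incubation, even a dead eRF1 could give almost wild-type luminescence. The likely explanation is that a mismatched tRNA eventually reads the stop codon, and the resulting longer luciferase remains active. Your ranking could therefore be mostly noise.

First find the next in-frame stop and the end of your transcript. Every extra codon contributes about 0.11 kDa, so forty would add roughly 4.4 kDa. Pick a gel accordingly.

Next, run a wild-type reaction beside one containing neither eRF1 nor eRF3, and probe for the tag. Not every lab sees the same behavior, so this pair tests whether omission produces longer species in your hands. Treat duplicate samples with RNase A, which collapses peptidyl-tRNA bands but spares extended chains.

If the controls separate, score each mutant by dividing its RNase-resistant upper-band signal by all the reporter signal in its lane. Some normally sized protein can appear even without factors, so use your omission lane as the benchmark for full loss. Take forward the mutants that reproducibly come closest to it.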